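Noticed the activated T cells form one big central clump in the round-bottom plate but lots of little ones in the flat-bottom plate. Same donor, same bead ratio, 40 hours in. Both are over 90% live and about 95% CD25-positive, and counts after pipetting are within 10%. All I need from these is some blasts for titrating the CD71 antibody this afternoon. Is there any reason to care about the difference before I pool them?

No, go ahead and pool them. Round wells funnel cells and beads into one spot, while flat wells let clusters form wherever they settle. Your viability, CD25 and counts show that both activated well, and any small difference in CD71 won't matter once every tube gets the same mixture.

Pipette to break up the clumps, remove the beads on a magnet if they're magnetic, and use the cell number and staining volume you plan to use in the real assay. If you have resting cells handy, mix some in as a CD71-low population, which makes it easier to pick the dilution with the best separation.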